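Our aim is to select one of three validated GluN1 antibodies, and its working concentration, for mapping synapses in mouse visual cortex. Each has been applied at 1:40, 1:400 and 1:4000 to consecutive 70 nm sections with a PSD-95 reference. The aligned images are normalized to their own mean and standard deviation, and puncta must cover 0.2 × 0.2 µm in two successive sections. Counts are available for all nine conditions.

Detection here is normalized and size-filtered, so overdilution may leave apparent specificity intact as synaptic and nonsynaptic puncta drop out together. We will therefore set each antibody's dilution to preserve density, defined as detected synapses per µm³, which could fall two- to eightfold across this range. Only a substantial rise in synaptic fraction, defined as detected synapses per GluN1 punctum, will justify a loss. Antibodies will then be ranked by fraction, with density breaking ties. Because support for a stable fraction is sparse, we will check it for each antibody.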